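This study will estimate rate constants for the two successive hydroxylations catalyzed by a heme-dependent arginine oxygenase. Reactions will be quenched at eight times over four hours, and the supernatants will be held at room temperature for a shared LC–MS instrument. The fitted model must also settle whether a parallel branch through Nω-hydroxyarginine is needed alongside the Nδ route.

Sample stability will be assessed before any fitting. Such supernatants lose their Nδ,Nω-dihydroxyarginine within a week at room temperature and gain monohydroxy signal, so a fit to stored samples would understate the second hydroxylation.

We will divide a protein-free, four-hour supernatant into sealed replicates containing internal standard and analyze them after zero hours, four hours and seven days. The coeluting isomers will be quantified separately using MS/MS fragments matched to synthetic standards. Each isomer's four-hour gain will be compared with its fresh level. The seven-day result will describe storage effects only.

If, as seems likely, the Nω isomer derives from the dihydroxy product, a parallel branch would assign an enzymatic rate constant to decay. A gain sufficient to explain its fresh level, accompanied by dihydroxy loss, will therefore lead us to model it provisionally as breakdown. A smaller gain will send us to early reaction times to look for direct formation.

Should the aliquots change, we will first try a short, uniform interval between quench and injection. Only promptly analyzed samples will enter the fit.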